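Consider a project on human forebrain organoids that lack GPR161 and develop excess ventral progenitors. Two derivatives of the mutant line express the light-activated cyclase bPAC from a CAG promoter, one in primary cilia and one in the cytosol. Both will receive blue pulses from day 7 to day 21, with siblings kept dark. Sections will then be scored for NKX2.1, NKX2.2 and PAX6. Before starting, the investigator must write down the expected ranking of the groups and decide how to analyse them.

Expect both illuminated bPAC lines to lose ventral progenitors. Work in zebrafish and cultured cells makes it tempting to predict that the cytosolic line will stay ventral. In these organoids, however, prolonged cAMP elevation suppresses ventralisation from either compartment. Treat a strongly expressed, chronically lit cytosolic cyclase as a dorsalising treatment until specificity has been shown at that dose and duration.

1. Rank the groups by cyclase activity before considering location. The parental mutant, lit or dark, should be most ventral. Dark bPAC lines should be similar or somewhat less ventral, and both lit bPAC lines least ventral.

2. Pilot continuous 500 nM forskolin. If raising cAMP everywhere restores dorsal identity, plan for cytosolic bPAC to do likewise.

3. Use bPAC(F198Y), because the wild-type enzyme is active enough in darkness to give partial rescue. Handle cultures under 660 nm light and compare each dark line with its parent.

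4. Begin with 470 nm pulses of 100 ms every two minutes, since 500 ms pulses can harm viability. Illuminate the parent too, to reveal effects of light alone.

5. For each construct, subtract the lit ventral fraction from the dark ventral fraction. Estimate the difference between these two reductions as a construct-by-light interaction, with a confidence interval. Ciliary rescue by itself shows only sufficiency. To look for specificity, lower the light or expression and measure cAMP in both compartments.

6. Stain siblings before committing samples. Score PAX6 separately from the ventral markers, as they need not move in opposite directions. Add FOXA2 and GSX2, because this mutant can form hypothalamus-like tissue under a telencephalic protocol.

The evidence comparing compartments is thin. It supports the direction of change without establishing equal potency or complete loss of ventral cells, so measure the magnitude yourself. Sustained production may overwhelm compartmentalisation, but that explanation is untested.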